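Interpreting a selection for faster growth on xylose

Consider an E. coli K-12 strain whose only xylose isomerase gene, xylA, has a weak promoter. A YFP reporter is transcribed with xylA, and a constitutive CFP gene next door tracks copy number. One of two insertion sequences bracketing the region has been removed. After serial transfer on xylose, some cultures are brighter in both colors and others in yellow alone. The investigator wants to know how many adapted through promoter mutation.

The usual approach counts yellow-only cultures as promoter mutants, but CFP reports only its own dosage. Duplications still form without flanking repeats, and one that ends before CFP keeps the whole growth benefit. Such events can outcompete the few useful substitutions, however close the marker lies. Raised CFP therefore supports amplification, while unchanged CFP leaves the question open.

Streak each candidate culture and pick a bright and an ancestral-looking colony, limiting unselected growth because extra copies are readily lost. Run qPCR on xylA itself and a distant single-copy locus. With efficiencies near 100%, copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's xylA Ct minus its reference Ct, less the same difference in the ancestor. Ancestral replicates define the single-copy range.

Sequence the promoter in the same clones. Then divide the background-corrected fold increase in YFP, measured without selection, by copy number. Extra copies with a ratio near one indicate amplification alone, and a clearly higher ratio suggests an additional mutation. Leave single-copy clones with ancestral promoters unassigned. Confirm mutations by reconstruction and amplification boundaries by junction sequencing.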